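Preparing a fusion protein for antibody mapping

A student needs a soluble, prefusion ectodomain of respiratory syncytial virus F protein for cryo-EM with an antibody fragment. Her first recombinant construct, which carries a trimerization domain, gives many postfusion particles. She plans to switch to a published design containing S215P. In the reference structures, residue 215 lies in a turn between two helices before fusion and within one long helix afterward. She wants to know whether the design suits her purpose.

The design is suitable, and she should use it. A proline favors conformations in which the backbone around it is bent. Trouble arises when the desired state needs a straight helix at that position. In HSV-1 gB, for example, the central helix is straight in both the closed prefusion and postfusion forms, so H516P traps a kinked, open intermediate.

Residue 215 of F already sits in a turn before fusion. The prefusion protein can accommodate a proline there, whereas the long postfusion helix is disfavored. The substitution therefore pushes the protein toward the state she wants.

She should express the published construct in mammalian cells, keeping its other stabilizing features, and isolate trimers by affinity and size-exclusion chromatography. She can then add a modest molar excess of antibody fragment over its binding sites and freeze grids. Routine two- and three-dimensional classification will remove damaged particles and any remaining postfusion trimers. After refining the complex and making the usual comparison with the prefusion reference, she can map the antibody's contacts.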